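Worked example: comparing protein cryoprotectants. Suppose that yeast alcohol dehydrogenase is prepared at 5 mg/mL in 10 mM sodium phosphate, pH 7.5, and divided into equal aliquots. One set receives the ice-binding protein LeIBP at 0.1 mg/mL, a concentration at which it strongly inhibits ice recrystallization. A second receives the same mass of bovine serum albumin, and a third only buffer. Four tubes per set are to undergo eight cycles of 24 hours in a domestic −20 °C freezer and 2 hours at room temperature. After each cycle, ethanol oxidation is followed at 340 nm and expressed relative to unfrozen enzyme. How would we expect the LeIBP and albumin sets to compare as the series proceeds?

Slow freezing confines the enzyme between ice crystals, which coarsen during storage and thawing, adding to the stresses that unfold and aggregate it. LeIBP binds the ice and restrains this coarsening. Albumin acts mainly as a carrier, and here it adds only 2% to the protein already present, so it should contribute little.

We might wonder whether LeIBP itself will survive eight cycles. It would have to lose most of its activity to fall below a useful concentration, since it starts at a strongly inhibitory one. That is unlikely for a compact, secreted protein whose normal job involves freezing and thawing, and two-hour spells at room temperature are mild.

We therefore expect the sets to look similar at first and then separate as damage accumulates. The albumin tubes should decline much like the buffer tubes, while the LeIBP tubes should retain more activity through the later cycles. Protection need not be complete, because every set still experiences concentrated solutes and the acidification of freezing sodium phosphate.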